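A treatment can change the machinery that makes your signal. Gut organoids from microbe-colonized mice can glow brighter with calcein, suggesting that they pump out less dye. Yet the tissue has more pump, and colonization possibly just boosts the enzymes that make the dye fluorescent.

Likewise, destroying two gene-activating cofactors can raise production of an introduced protein. If you then measure its binding to chromosomes, the surplus may hide a weaker grip, so that the cofactors seem dispensable. Both treatments may reach the measurement by a second route.

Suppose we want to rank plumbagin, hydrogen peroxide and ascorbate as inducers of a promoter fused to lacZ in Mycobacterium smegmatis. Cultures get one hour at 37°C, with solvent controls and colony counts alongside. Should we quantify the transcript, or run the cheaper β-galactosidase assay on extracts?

Our colour depends on a protein made and housed in treated cells, so it too can change independently of what it reports. LacZ corresponds to the dye-activating enzymes or the introduced protein, although here the known error runs downward. Oxidants can lower its activity, probably by damaging it, and the harshest inducer could wrongly finish last.

So quantify the transcript by RT-PCR, from three independent cultures, against a steady reference. Each agent can understate induction by a different amount, unnoticed by solvent, survival or promoterless controls. Trust the enzyme only at doses that spare both preformed LacZ in extract and an unregulated fusion's activity relative to its mRNA.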